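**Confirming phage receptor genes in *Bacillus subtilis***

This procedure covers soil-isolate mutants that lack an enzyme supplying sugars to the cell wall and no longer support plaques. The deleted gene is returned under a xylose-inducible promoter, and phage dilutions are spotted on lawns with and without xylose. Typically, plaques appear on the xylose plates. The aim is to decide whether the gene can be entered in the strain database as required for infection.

The inducer is a sugar, and these mutants have altered sugar metabolism. Xylose rescue is unestablished here, so test it.

1. Plate wild type, empty-vector mutant and complemented mutant with and without xylose, because sugar alone might restore infection.
2. Divide each titer by the wild type's on matching medium, to allow for general plating effects.
3. Credit only the gain over the empty-vector mutant on xylose. Pathway maps and bulk polymer assays cannot exclude sugar rescue.
4. If both plate equally well, use the native promoter, because this test cannot decide.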